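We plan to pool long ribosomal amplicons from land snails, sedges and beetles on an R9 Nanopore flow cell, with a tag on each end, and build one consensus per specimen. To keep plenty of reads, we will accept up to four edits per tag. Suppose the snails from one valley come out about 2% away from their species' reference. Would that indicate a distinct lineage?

Work forward from how the sequence is made. Noisy reads carry noisy tags, the edit limit decides which specimen receives each read, and the consensus summarizes whatever arrives. The observed difference therefore combines true divergence with error that depends on the limit.

That error can be as large as your signal. In plant rDNA from mixed pools, even with 15-base tags at least ten apart, going from two edits to four mixes samples and lifts consensus error from roughly 0.2% to 2%, probably because foreign reads corrupt the consensus. For snails, this is a risk to check.

True divergence cannot depend on a software setting, which gives you the test. Demultiplex at two, three and four edits, requiring both tags. Count reads assigned to unused tag pairs or wrong taxa, and compare equal-depth consensuses with independent sequences from a few of the same snails. Stay below any jump.

Start from two edits, with at least 30 filtered reads per snail and preferably 100 or more, sequencing again if necessary. Pursue the new lineage only if the difference survives strict matching.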